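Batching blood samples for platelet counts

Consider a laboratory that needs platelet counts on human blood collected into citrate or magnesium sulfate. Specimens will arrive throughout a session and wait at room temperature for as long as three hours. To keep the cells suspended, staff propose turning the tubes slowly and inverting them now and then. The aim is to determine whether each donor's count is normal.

Such tubes should be kept off the mixer. Three hours at about 20 rpm clumps the platelets and lowers counts by roughly 30% in both anticoagulants, by impedance and fluorescence alike on a Sysmex XN. A normal donor can therefore be classed as low. EDTA counts scarcely change, making EDTA the first choice unless it clumps that person's platelets or conflicts with the experiment.

Otherwise, store tubes upright and motionless, inverting only at collection and before analysis. Count citrate immediately and multiply by 1.1, which corrects dilution alone. Citrate loses about 15% in three hours even at rest, and about 10% in 15 minutes of rotation, an early fall that may involve very small aggregates. Resting magnesium sulfate loses almost nothing, but needs fluorescence counting because impedance reads about 10% below EDTA from the outset.

Report any low result from an agitated tube with its handling, and repeat it promptly on fresh blood, as losses are too variable to correct. If this laboratory cannot use EDTA, it should batch still magnesium sulfate tubes and count by fluorescence.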